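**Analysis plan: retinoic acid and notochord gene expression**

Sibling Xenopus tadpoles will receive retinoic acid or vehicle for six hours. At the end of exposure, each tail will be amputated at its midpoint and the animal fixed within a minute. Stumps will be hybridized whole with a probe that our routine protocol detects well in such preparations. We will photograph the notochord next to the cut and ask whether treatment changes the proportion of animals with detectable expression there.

A hurried reading of tail whole mounts can mistake poor reagent entry for loss of expression. That happens when open notochords are compared with intact ones, or with stumps that epithelium has covered during a day of healing. Such comparisons need digestion, washes and development established on the sealed material.

In this design, every animal is fixed within a minute of the same cut, and scoring is confined to the exposed end. Both groups have open notochords, so the routine protocol will be used without extension.

Treated and vehicle samples will be processed in parallel with matched sense controls. Development will end for all samples when the vehicle antisense group is clearly stained and the sense controls remain clean. An observer unaware of treatment will score a fixed length of notochord beside the cut as positive or negative. We will report proportions for each clutch and estimate the treatment difference with a confidence interval, accounting for clutch. A consistent difference will be interpreted as an effect of treatment on detectable expression.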